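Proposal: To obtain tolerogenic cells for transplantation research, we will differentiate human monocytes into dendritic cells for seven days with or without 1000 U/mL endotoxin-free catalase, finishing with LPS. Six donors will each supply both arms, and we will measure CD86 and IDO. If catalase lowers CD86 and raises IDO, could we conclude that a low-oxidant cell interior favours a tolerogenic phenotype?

Review: Endotoxin tolerance from a dirty enzyme would be the usual objection, but your preparation is endotoxin-free.

My concern is that you remove a substance from one compartment for a week and infer its level in another. That inference holds only if supply stays fixed, and cells have ample time in a week to reset how much they make.

Your enzyme acts in the medium, whereas your claim concerns the interior. In these cultures the two move in opposite directions: expect about a third less peroxide outside and an oxidant signal roughly 60% higher inside, probably through increased production. You could therefore credit low oxidants with a phenotype that high oxidants caused.

The result alone would show only that catalase treatment changes these markers. To learn the direction, please measure supernatant peroxide with Amplex UltraRed and peroxidase, and CellROX fluorescence in cells from the same wells. Then split each arm among vehicle, the mitochondrial antioxidant MitoQ and the oxidase inhibitor DPI. Titrate around 20 nM and 10 µM respectively, seeking less signal with intact viability. Your interpretation predicts that these will imitate or strengthen catalase's effect. If they instead restore CD86, and MitoQ brings IDO down, attribute the phenotype to increased intracellular oxidants.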